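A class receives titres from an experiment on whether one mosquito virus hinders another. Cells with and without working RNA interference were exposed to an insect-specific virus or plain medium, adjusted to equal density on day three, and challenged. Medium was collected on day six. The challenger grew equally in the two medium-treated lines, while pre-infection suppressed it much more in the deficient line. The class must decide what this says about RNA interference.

**1. Does continued suppression show that the pathway is dispensable?**

It does not. Without RNA interference, a benign virus can become cytopathic, and damaged cells are poor hosts. Their low yield could mask the disappearance of normal exclusion. Since viability was not supplied, damage is the leading untested explanation.

**2. Why do the controls leave this open?**

Density on day three says little about health on day six. Medium-treated cells show only that both lines support the challenger when the first virus is absent.

**3. What would make the titres interpretable?**

Track both lines with only the first virus through day six, by microscopy and MTT. For each, tabulate 100 × infected signal / mock signal alongside log10(challenge-only titre / pre-infected titre). Suppression in comparably healthy lines would support dispensability. Stronger suppression with poorer viability probably reflects damage and settles nothing about the pathway, which should then be studied in competent cells. Evidence on how widely this happens is thin, so check each new pairing of virus and cell line.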